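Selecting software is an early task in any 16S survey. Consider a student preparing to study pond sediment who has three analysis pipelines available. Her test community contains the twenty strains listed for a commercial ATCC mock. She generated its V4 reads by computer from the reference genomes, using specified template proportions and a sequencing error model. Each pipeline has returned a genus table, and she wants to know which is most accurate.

The usual approach is to keep whichever method best matches one mock, and its weakness is that the stated composition may be a misleading target. This happens when DNA must be extracted from a cell preparation. The whole-cell ATCC mixture, for example, can produce a severalfold Bacillus excess with kits that perform well elsewhere. Kits are therefore compared on mocks from two suppliers, setting one aside if all kits distort it badly and alike but recover the other.

The student's reads, however, were simulated. No cells were prepared or lysed, and the origin of every read is known. She can score the pipelines directly against her input.

She should count the simulated reads belonging to each genus, reconcile genus names across the tables, and convert counts to fractions. Half the sum of the absolute differences between true and reported fractions gives the Bray-Curtis dissimilarity. The lowest value identifies the best match, although missed and spurious genera also deserve inspection. Her conclusion applies to these organisms and this error model, and sediment will contain many less familiar taxa.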